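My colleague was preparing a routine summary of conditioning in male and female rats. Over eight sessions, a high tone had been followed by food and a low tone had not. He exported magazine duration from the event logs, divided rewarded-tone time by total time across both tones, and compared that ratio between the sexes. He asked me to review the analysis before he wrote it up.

Report entries, duration and latency, and add a principal component score fitted to each rat. Animals trained alike show learning through different measures, which can shift across sessions and cohorts. A duration ratio cannot recover learning expressed as quicker or more frequent visits.

Subtract latency from cue length, z-score each measure across all of one rat's trials, and extract its first component without cue labels, with approach scored positive. Repeat for every rat, then test sex × cue. Since this scoring rests on one laboratory's work, check it against individual raw curves.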